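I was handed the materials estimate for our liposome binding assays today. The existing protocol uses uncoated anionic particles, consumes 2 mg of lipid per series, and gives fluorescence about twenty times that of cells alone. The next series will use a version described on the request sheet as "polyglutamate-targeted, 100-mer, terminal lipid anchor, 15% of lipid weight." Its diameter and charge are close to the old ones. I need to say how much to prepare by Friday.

My first thought is to write down 2 mg again, since a targeting polymer ought to be harmless at worst. But our present signal comes from the bare surface binding cells, and we are about to cover that surface.

The attachment matters most. A terminal anchor means end-grafting, and dense poly(L-glutamate) grafts can cut association about tenfold, probably by forming a brush like polyethylene glycol. If it were adsorbed over poly(L-arginine), I would expect about a tenfold rise. If it were adsorbed directly on cationic lipid, I would expect no benefit.

Is ours dense? Yes, 0.15 weight equivalents is about the ceiling before discs or micelles appear. Even anchors several nanometres apart would not reassure me, since long charged chains reach across such gaps.

I will therefore take relative association, r, as 0.1. The coated reading should be A + r(S − A), with A for cells alone and S for the bare total. That makes 1 + 0.1 × 19, or about three times background. Getting back to twenty needs about 1/r times the dose, assuming no saturation. I will request 20 mg, with extra for a pilot.

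That amount is provisional, because the tenfold figures come from a single ovarian cancer line and a higher dose may not restore the signal. Nor can I reuse it for other polymers, given that anchored hyaluronan can improve uptake in liver cancer cells rich in CD44.

For the pilot, I will put bare particles at our normal dose beside grafted ones at 1, 3, 10 and 20 times that dose. After subtracting autofluorescence and correcting for brightness, I will calculate r as grafted over bare signal per dose, using only linear points. Then I will interpolate a working dose and check viability and wash background. If the response flattens too early, I will propose bare or layered particles.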